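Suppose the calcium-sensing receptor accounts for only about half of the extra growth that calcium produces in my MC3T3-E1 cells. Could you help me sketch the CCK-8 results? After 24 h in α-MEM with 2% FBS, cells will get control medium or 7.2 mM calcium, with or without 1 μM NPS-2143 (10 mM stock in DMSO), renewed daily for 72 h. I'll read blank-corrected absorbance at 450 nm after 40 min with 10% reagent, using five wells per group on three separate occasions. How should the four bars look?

The NPS-2143 wells receive DMSO, and you haven't listed a matching vehicle for the others. However, diluting 10 mM to 1 μM leaves only 0.01%, well below the few tenths of a percent at which DMSO usually starts to affect growth. Matching it is easy, but it won't noticeably move these bars.

Set the control to 100% and, purely for illustration, let calcium add 40%:

| Group | Relative A450 |
|---|---|
| Control | 100% |
| NPS-2143 alone | About 100% |
| 7.2 mM calcium | 140% |
| Calcium + NPS-2143 | About 120% |

This assumes effective receptor blockade and little receptor contribution to basal growth. The inhibitor removes half of the calcium increment, so a control absorbance of 0.50 would give bars of roughly 0.50, 0.50, 0.70 and 0.60.

Average the five wells within each occasion and plot the three occasion means as your replicates. Your sketch should show two similar low bars, a tall calcium bar, and a combination bar halfway between those heights.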